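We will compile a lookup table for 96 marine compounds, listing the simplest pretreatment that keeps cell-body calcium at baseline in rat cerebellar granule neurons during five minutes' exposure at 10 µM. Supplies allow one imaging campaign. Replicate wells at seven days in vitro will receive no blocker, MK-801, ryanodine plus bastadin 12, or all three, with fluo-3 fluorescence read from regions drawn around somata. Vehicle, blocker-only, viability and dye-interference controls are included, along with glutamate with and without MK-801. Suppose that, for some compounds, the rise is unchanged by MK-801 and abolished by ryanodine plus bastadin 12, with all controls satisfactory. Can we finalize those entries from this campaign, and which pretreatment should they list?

I should start with what an entry claims: that a pretreatment keeps somatic calcium at baseline in these neurons for five minutes at 10 µM. The campaign measures that outcome directly, under those conditions.

Could the flat trace be misleading? Dead cells, quenched fluorescence or a baseline shifted by the blockers could each mimic protection, but the viability, dye-interference and blocker-only controls are satisfactory. The glutamate pair shows that the neurons respond and that MK-801 works, so its failure against these compounds is informative. Fluo-3 is not ratiometric, but it is adequate for distinguishing a rise from no detectable rise against matched controls.

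I am less sure about mechanism. Sensitivity to ryanodine plus bastadin 12 suggests release from intracellular stores, yet a small influx could be triggering that release, or the blockers could have another target. Somatic regions could also miss calcium changes in neurites. These possibilities would matter if the table named molecular targets or promised protection of the whole cell. None changes whether the pretreatment holds the cell-body signal at baseline.

That leaves the word simplest. Ryanodine and bastadin 12 are not tested separately, so I cannot say that both are necessary. The design, however, treats the pair as one of four options, and among those the ranking is clear. No blocker fails, MK-801 fails, and the pair succeeds, so adding MK-801 to it offers nothing. Splitting the pair across 96 compounds would stretch limited supplies to refine entries that already give a working pretreatment.

I see little risk in finalizing those entries from this campaign. I would list ryanodine plus bastadin 12 as the simplest effective pretreatment of those tested, with no further experiments.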